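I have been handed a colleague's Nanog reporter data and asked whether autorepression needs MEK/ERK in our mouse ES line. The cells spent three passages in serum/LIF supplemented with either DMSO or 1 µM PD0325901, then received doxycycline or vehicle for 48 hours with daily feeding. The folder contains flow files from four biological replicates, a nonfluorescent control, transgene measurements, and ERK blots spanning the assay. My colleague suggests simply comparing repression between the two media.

I should run the comparison as suggested and read it as an ordinary inhibitor experiment.

I would hesitate if the inhibited cells had been in 2i. There, CHIR99021 can restore phosphorylated ERK from about 8 hours after feeding, with or without NANOG induction, so surviving repression can be mistaken for independence. These cultures never received CHIR. PD0325901 by itself in serum/LIF should keep ERK suppressed between daily feeds, and I see no reason to redesign anything. Experience with these inhibitors differs among labs, so I will look through the existing blots to confirm that suppression held in our line.

For the calculation, I will subtract the nonfluorescent control's median from each sample's median. Then I will take 1 − (induced/uninduced) within each medium and replicate. Each medium needs its own denominator, because PD raises baseline Nanog. I will also check the transgene measurements, since poor induction could imitate a loss of repression.

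If repression is clear in DMSO and gone in PD, I will report that it requires MEK/ERK. If it remains while phosphorylated ERK stays suppressed, I will report independence.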